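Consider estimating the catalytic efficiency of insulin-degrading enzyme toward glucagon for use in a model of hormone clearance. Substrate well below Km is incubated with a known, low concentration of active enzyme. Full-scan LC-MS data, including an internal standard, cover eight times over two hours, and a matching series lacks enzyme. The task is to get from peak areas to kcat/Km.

Glucagon contains methionine, which gives the unmodified pool U two exits: cleavage with rate constant k, and oxidation with rate constant a. Oxidation feeds a full-length pool X, which is cleaved with rate constant k′. Thus:

dU/dt = −(k + a)U

dX/dt = aU − k′X

Fitting U alone returns k + a. Since oxidation can convert approaching half of a peptide within two hours, a can rival or exceed a slow k. Subtracting the enzyme-free rate works only if a is identical in both tubes, and limited evidence suggests that it can vary with the enzyme preparation.

Adding the equations eliminates a:

d(U + X)/dt = −kU − k′X

Therefore, in every sample, integrate the unmodified ions and those 15.999n/z higher, for n added oxygens and charge z. Define R as their summed area over the internal standard area, assuming similar molar responses, which an oxidized standard can verify.

When k′ ≈ k, ln[R(t)/R(0)] = −kt, and kcat/Km = k/[E]. Otherwise, the slope reflects both forms, so use early times when X is small. Fit only if R falls and fragments appear.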